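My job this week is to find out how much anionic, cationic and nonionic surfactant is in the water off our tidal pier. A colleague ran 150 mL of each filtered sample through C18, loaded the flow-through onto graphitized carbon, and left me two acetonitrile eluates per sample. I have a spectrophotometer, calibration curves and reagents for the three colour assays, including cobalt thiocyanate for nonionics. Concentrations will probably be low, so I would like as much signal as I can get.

Combining the vials is tempting, but it would undo a useful separation. C18 favours anionics and carbon favours cationics, while both catch nonionics. Together, anionics can hide most or all of the cationic signal, and cationics inflate the nonionic reading.

I will therefore dry each eluate separately and redissolve it in a measured volume of about 4 mL of water. Because separation is incomplete, both extracts get all three assays. Only then will I add the results for each class, as (C₁V₁ + C₂V₂)/150 mL, using each extract's blank-corrected concentration C and volume V.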